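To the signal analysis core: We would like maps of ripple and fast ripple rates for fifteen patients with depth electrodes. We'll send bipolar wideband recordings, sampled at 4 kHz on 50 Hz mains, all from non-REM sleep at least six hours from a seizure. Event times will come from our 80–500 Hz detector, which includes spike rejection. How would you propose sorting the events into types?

Thank you for the details. Variation with sleep state or recent seizures would ordinarily be our first question, but your choice of epochs covers it.

We would query the assumption that two categories spanning the detection range account for everything detected. Brief signals extend far from their central frequency, so a detector also collects some from next door. When all the available categories are inside its range, those events are forced into the nearest one.

In your maps, the nearest category is ripples, and the extra events are gamma bursts, which spike rejection has no reason to remove. They can make up roughly one detection in five, in mesial temporal and neocortical tissue alike. A contact rich in gamma could thus appear to be a ripple hotspot.

Because the detection band doesn't fix an event's frequency, we propose measuring each one afresh. The Hilbert envelope of the filtered trace will provide timing only. At its maximum, we'll read a Stockwell spectrum computed from one second of unfiltered recording, and locate the peak between 60 and 500 Hz, confirming that a trough divides it from slower activity. We'll also inspect each patient's frequency histogram for a pile-up at 60 Hz, and extend the search downward if needed and if line noise allows.

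You will receive three maps per patient: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. Gamma may still mark epileptic tissue, and dropping it isn't known to improve localization, so please report that map alongside the other two.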